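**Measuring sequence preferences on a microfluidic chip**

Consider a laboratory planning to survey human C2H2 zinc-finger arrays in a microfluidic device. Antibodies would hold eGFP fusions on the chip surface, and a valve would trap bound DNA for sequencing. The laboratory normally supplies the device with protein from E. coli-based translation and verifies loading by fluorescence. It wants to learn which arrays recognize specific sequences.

A well-loaded chamber need not contain working protein. In bead SELEX, which repeatedly selects and amplifies bound DNA, human C2H2 arrays yield motifs about half the time from wheat germ extract but under a fifth from E. coli-based translation. Whether chips share this gap is unsettled. If they do, many binders would appear inactive.

First run a dozen C2H2 proteins with known motifs from both sources, in duplicate, with matching fusions, surfaces and washes and an eGFP-only control. Adopt wheat germ if it recovers clearly more expected motifs, and otherwise retain the usual source. Report blank chambers as unresolved.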